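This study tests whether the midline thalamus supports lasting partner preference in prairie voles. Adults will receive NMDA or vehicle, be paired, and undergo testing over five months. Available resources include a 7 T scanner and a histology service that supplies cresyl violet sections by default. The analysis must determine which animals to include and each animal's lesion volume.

Five months' survival makes cresyl violet unreliable: glia blur lesion borders, so low-magnification tracing recovers about half the damage, and less in old lesions. We will instead calculate volume as summed neuron-free area on NeuN sections × sampling interval.

Inclusion will depend on T2 brightness one hour after infusion, when it should be clear, maximal and negligible with vehicle. Because it overstates damage roughly fivefold, it will serve only to identify failures.

Evidence from rats is mixed, so pilot voles, including vehicle controls, will verify timing, cutoff and staining.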